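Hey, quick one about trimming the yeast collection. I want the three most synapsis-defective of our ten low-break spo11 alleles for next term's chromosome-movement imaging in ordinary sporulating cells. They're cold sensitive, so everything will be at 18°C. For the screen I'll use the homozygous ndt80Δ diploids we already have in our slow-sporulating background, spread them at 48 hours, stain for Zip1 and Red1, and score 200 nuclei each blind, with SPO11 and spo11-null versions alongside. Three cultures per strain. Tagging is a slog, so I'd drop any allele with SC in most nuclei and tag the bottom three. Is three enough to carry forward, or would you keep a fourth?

Whether three is enough depends on whether the screen ranks alleles as they will behave during imaging. Temperature is matched, blind scoring of 200 nuclei from three cultures should keep sampling error modest, and Red1 helps identify cells that have entered prophase. The remaining mismatch is that the screen uses arrested cells, while the imaging uses cells free to leave prophase.

An ndt80Δ cell keeps working during its arrest. Ndt80 normally helps end break formation and triggers SC disassembly, and chromosomes that have not synapsed remain permissive for further breaks. A weak Spo11 can therefore keep adding breaks until many homologs engage, with the resulting SC retained. In an NDT80 cell, the same allele may provoke too little checkpoint signaling to hold prophase open, so the cell moves on with synapsis incomplete.

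An allele that is badly defective in ordinary meiosis could thus show SC in most arrested nuclei and be discarded. The controls would not reveal this, since SPO11 synapses either way and the null has no activity to accumulate. Cold and a slow background may shorten the time actually spent arrested by 48 hours, but they do not establish that catch-up is absent. The very weakest alleles might still rank last, yet others could bunch near wild type or change order. This is a substantial risk, though its size for these alleles is uncertain, and a fourth pick from the same ranking would not correct it.

Run the selection in untagged NDT80 diploids at 18°C, sampling several times across prophase and ranking by the peak extent of synapsis among Red1-positive nuclei. Drop nothing on the 48-hour arrest result alone. The bottom three from that time course should be enough to tag.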